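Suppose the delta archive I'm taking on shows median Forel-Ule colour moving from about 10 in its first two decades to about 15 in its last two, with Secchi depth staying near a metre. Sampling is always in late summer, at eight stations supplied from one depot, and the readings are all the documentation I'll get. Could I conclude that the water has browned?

A drift in sampling season would be the standard objection, but it's late summer throughout. I'm more struck that the shift would cross a seam in the scale. Where a measuring tool comes in sections, adding one opens up values that nobody could previously have written down.

The seam here lies between the Forel set, 1-11, and the Ule set, 12-21. A depot issuing only Forel at first would make brown water look greener on paper, and I'd be reporting a purchase as browning. Steady transparency would fit that, though green blooms can also be turbid without reaching 12.

I couldn't conclude anything from the medians, then. Year by year, I'll count classes of 12 or more at Secchi depths within roughly 2 m, against the number expected from full-scale years. Their near absence would suggest a cap, and a heap at 11 that vanishes at all eight stations together would point to equipment over algae. I'll exclude every probably capped period outright, documented or not, and claim browning only if it holds within the years of consistent Ule use.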